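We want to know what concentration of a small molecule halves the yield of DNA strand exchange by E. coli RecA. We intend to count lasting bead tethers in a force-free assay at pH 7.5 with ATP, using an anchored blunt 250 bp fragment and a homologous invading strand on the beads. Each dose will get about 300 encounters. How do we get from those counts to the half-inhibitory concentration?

A hastily fitted curve could describe mostly background. With N encounters, RecA-dependent capture probability p and background b, tethers number about N(p + b). Remaining activity is p(dose)/p(0), so p(0) must be well above zero.

Short blunt targets give about a third of the tailed yield at pH 6.5 and, going by bench experience, almost none at pH 7.5. Therefore leave 35–40 unpaired nucleotides, complementary to the invading strand, at both ends of the anchored strand. Then 300 uninhibited encounters give roughly 30–60 stable tethers. Keep those moving like full duplex, subtract RecA-free background, and fit the dose that halves them.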